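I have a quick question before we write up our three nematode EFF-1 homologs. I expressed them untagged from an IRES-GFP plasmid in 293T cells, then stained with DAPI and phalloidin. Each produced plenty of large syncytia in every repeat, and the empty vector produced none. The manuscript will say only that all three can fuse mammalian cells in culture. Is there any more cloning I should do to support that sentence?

No further cloning is needed. The concern with a downstream IRES-GFP cassette is that a weak fusogen can look inactive despite green cells, which is why negatives get retested with the untagged coding sequence expressed alone. All three of your proteins clearly fused cells, so none has been missed. Show the stained syncytia beside the empty-vector control, describe the plasmids and scoring time, and keep your sentence. Cassette-free versions would become useful if you later wanted to rank the homologs by strength.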